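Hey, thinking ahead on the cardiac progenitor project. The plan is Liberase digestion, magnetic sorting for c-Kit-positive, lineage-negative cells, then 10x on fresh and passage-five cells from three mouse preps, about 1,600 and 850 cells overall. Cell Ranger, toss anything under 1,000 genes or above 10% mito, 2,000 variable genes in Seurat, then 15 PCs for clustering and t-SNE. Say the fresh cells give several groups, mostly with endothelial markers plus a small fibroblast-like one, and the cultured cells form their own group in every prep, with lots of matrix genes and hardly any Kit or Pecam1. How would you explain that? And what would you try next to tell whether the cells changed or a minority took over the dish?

I'm starting from what gets measured, which is the RNA of whichever cells survive. Cardiac endothelium expresses c-Kit, and magnetic sorting carries some bystanders, so I could get these fresh groups without any progenitors.

Could t-SNE settings create the separation? They can exaggerate gaps, but clustering uses the PCs, and no layout can remove Pecam1 counts or raise matrix genes in three preps. The difference looks real.

My concern is that the endpoint hides ancestry. Endothelial cells turning mesenchymal and fibroblasts taking over could look alike. Going from roughly 5% to 95% needs only eight or nine extra doublings, which is plausible over five passages, especially if endothelial cells attach or survive poorly.

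I therefore favour outgrowth of the fibroblast-like minority, though these data can't establish it. I'd pulse-label Cdh5-CreERT2 reporter mice, allow tamoxifen washout, then isolate as before and follow the labelled fraction at each passage, with Pdgfra-CreERT2 as the complement. Endothelial-labelled cells losing CD31 and gaining matrix genes would show conversion, while their disappearance as Pdgfra-labelled cells expand would show takeover. A quicker start is to sort CD31-positive and PDGFRα-positive fractions, label them differently, and culture them separately and remixed.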